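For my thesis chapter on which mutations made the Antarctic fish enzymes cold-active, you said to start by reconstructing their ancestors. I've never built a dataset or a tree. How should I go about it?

Start by collecting sequences that bracket the origin of cold activity, one enzyme at a time. Assuming your fish are notothenioids, you want Antarctic species, their non-Antarctic relatives such as Eleginops, Pseudaphritis and Bovichtus, and other perch-like fish as outgroups. BLAST your protein against NCBI, including transcriptome assemblies, and take every usable close relative, especially early-branching members of each Antarctic lineage. With sparse sampling, a residue gained separately in several lineages can look like one ancestral change. Remove fragments and duplicates, and keep the coding DNA too.

Align the proteins with MAFFT L-INS-i and inspect them in AliView for bad gene predictions. Run IQ-TREE with automatic model selection and 1,000 ultrafast bootstraps, then root on your outgroups. Compare the result with a published species tree, watching for paralogues, which are common in teleosts. If the proteins are too similar to resolve the branches, use a codon alignment or fix the topology to the species tree.

Reconstruct with IQ-TREE's ancestral option or PAML, taking the nodes just before and after the Antarctic lineage arose. Their differences are your candidate mutations. Check gaps by hand, since these programs can fill them with residues, and flag sites with posteriors below 0.8 for testing in alternative versions. Map each candidate across the tree, and suspect later gains if early branches lack it while separate nested groups carry it.

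Make both ancestors and compare kcat, Km and stability across temperatures before making individual mutants, to confirm you have the right branch. A misdated mutation can still confer cold activity, so call it the historical cause only if its placement also holds. Practising on a published dataset first will save you time.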